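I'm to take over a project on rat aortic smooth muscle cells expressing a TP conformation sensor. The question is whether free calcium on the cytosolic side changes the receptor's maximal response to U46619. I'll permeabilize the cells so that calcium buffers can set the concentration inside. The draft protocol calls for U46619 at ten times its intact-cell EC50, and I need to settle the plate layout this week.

My worry is that dose. In HEK293-derived cells, permeabilization lowers agonist potency at the TP sensor enough that it gives only around half the maximum. Whether smooth muscle behaves that way is unknown, and labs disagree on the effect anyway, so I need my own measurement. Otherwise I could be calling a mid-curve response maximal.

I'll run intact and permeabilized cells on one instrument, in identical buffer and albumin. Each gets the draft dose and then a saturating one, and I'll divide the first response by the second. One more addition should change nothing in either, and the intact ratio should be about 0.9 or above. If not, I'll fix the test before interpreting it.

A nearly flat permeabilized trace would send me to the raw baselines, because agonist can't fix a sensor that doesn't respond. Two ratios near 0.9 would let the draft stand. If the permeabilized cells respond but lag clearly, I'll cover 0.3 to 1,000 times the intact EC50 and take the U46619 dose from that fitted curve.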